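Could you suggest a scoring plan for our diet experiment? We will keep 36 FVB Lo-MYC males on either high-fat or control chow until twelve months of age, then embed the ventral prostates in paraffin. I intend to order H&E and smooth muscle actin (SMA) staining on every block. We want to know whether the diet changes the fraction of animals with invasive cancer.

Add keratin 5 or p63 on an adjacent section to that order, and make entry into stroma a condition of every invasion call. In Lo-MYC mice, cribriform prostatic intraepithelial neoplasia (PIN) often has hardly any SMA left, though it usually retains some basal cells. Going by the sheath alone could inflate cancer incidence in both diet groups.

Code the slides and confirm that benign glands stain properly. Use SMA to find suspect borders, then sort the lesions as follows.

- Cells that bridge the lumen but stay out of the stroma are cribriform PIN. Note any complete SMA gaps.
- Small buds or nests reaching stroma through SMA-free stretches are apparent microinvasion, even with basal cells present.
- Infiltrating glands lacking basal cells, verified at a deeper level, are unequivocal carcinoma. Most microinvasive foci won't qualify.

These rules are practical, although they haven't been shown to improve accuracy. It also remains open whether a gland with a complete SMA gap and residual basal cells has started invading. Compare your diets on apparent microinvasion and unequivocal carcinoma as two separate outcomes.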